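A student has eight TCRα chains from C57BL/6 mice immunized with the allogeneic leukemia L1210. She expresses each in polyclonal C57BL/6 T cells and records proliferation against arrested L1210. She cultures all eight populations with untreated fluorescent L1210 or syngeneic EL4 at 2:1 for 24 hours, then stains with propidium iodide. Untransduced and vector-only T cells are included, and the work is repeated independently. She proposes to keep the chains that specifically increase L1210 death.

**Question 1. What would a hasty verdict on her experiment get wrong?**

It would claim that she has lost useful chains by using only tumor stimulators. That loss arises when proliferation against tumor determines which chains reach the killing assay. T cells can kill without measurably dividing, so such a filter may remove something like half the killers, although the evidence for that proportion is slight. In that situation, one adds splenocytes bearing the tumor's MHC haplotype and advances chains that respond to either stimulator. This student, however, measured killing for all eight populations. Proliferation excluded nothing, and her proposal is sound.

**Question 2. How should she analyze the data she has?**

She should first gate on fluorescent targets, both living and dead, so that dying T cells are not counted. For every well, she divides the number of propidium iodide-positive fluorescent targets by the total number of fluorescent targets. She then compares each chain's L1210 values with those of untransduced and vector-only cells, for example by ANOVA with Tukey's correction, and checks that the independent runs agree. Next she makes the same comparison for EL4. She keeps every chain that kills significantly more L1210 than the controls do while leaving EL4 death at background. A chain that raises death in both lines has not shown the specificity she wants.

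**Question 3. Suppose a chain meets those criteria but showed no proliferation. Does it need a splenocyte assay before she accepts it?**

No. Splenocyte stimulation helps nominate candidates for a killing test, and this chain has already passed that test. A negative splenocyte result would not undo the observed killing. Equally, a positive one would not rescue a chain that failed to kill, since splenocytes may display antigens absent from L1210. Testing every member directly is a sensible way to handle a small panel, and she can make her selection as planned.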